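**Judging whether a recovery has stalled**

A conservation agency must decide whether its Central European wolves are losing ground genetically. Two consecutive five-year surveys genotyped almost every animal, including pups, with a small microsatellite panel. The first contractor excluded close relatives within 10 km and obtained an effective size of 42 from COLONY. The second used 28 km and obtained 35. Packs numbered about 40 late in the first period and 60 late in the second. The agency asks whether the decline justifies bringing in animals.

No decline has been established, because the estimates use different cutoffs. Simple theory suggests that wider kin removal raises effective size (Ne), making the fall look especially convincing. With near-complete sampling, however, going beyond territory scale can reduce it by roughly two-fifths, enough to disguise growth.

Reanalyse both periods alike. Set a first-degree relatedness threshold by simulation from the allele frequencies, and thin qualifying pairs within one home range, about 10-15 km. Run full-likelihood COLONY with the appropriate mating system and a sample of the same order as Ne.

Next, compare with demography. European wolf Ne is roughly the number of packs, taken from each period's final years when numbers are growing. The first estimate fits its benchmark of 40, whereas the second falls well short of 60.

Support for the distance effect is narrow and its mechanism unknown, so report shorter and longer cutoffs too, with sample sizes and equally sized random subsamples. Judge the need for translocation using one distance that tracks demography in both periods.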